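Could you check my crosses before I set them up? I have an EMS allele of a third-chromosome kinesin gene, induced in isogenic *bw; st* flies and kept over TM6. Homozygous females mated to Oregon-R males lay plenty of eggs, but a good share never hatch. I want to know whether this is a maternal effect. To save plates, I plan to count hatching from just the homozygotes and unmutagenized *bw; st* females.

Include mutant/TM6 sisters too. Limited evidence suggests that *bw; st* mothers lose about half their eggs, apparently before the first mitosis ends, so check yours. That loss could conceal your effect, while sisters alone could inflate it.

For all three genotypes, DAPI-stain embryos fixed about 50 and 90 minutes after laying. Compare mitotic cycles by ordinal regression, accounting for time, with and without the earliest arrests in every group. After exclusion, look for matching controls and mutants differing from both. If your allele also blocks that first division, use outcrossing or rescue.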